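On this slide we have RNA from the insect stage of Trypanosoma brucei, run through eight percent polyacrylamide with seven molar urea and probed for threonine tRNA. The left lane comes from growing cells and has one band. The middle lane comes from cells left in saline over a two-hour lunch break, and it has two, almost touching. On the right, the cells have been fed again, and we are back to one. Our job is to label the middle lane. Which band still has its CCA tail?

Most of you picked the top one, because longer RNA usually runs more slowly. Here the intact molecule is underneath. This tRNA loses three nucleotides and yet runs higher on this gel, perhaps because it folds differently, though that remains unproven.

So when tRNA bands sit this close, test their ends. Strip off the amino acid with mild alkali, then ligate an adapter using a splint that fits only complete CCA. Whichever band shifts had the tail. Check that sequencing and the feeding pattern agree, and only then write your labels.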